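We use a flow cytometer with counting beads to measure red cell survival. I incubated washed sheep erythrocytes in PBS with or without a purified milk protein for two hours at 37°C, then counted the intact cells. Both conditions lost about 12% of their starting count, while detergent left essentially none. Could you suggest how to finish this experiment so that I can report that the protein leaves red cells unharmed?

Equal losses may have different causes. Plain PBS can lyse washed cells, whereas your protein might prevent that loss and destroy other cells itself.

Repeat the counts alongside bovine serum albumin (BSA) in the same buffer, matched by molarity and, if sizes differ greatly, by mass. Treat that sample as zero lysis. Since detergent leaves no intact cells, percent lysis is 100 × (1 − N_protein / N_BSA), where N is the bead-normalized intact count. Present PBS separately, and base your claim on the comparison with BSA.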